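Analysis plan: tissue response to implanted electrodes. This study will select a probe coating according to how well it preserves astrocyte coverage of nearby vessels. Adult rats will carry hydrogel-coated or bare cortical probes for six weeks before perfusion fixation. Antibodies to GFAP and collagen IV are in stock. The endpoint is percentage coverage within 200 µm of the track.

Coverage is conventionally measured on a collagen IV mask, but in fixed rat brain this tends to exclude GFAP-rich segments, even after pepsin, lowering estimates. We will therefore segment an independent vessel label and report 100 × GFAP-apposed surface / total surface, using one contact distance. A pilot must first show label continuity and unchanged GFAP staining, given that in mice tomato lectin can miss vessels and fluorescent gelatin can reduce GFAP area. Because the bias is unmeasured and may differ between probes, we will also calculate collagen-restricted coverage for each group.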